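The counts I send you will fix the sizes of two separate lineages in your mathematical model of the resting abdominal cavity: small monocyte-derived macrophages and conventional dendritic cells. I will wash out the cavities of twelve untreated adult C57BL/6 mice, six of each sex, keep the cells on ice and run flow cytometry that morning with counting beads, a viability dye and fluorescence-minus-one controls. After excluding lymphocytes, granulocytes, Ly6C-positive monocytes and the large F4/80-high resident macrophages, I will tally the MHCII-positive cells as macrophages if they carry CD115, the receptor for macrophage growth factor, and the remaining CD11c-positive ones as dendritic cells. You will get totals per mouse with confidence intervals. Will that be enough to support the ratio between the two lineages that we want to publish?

Which cells will actually reach the cytometer? Lavage leaves some behind, but a recovery loss shared by both populations cancels in a ratio. Macrophages might stick to plastic more readily, though cold handling limits that, and beads cannot correct for cells never collected. In resting cavities I expect this to be a modest error.

Could macrophages lose CD115 and slip into the dendritic gate? The receptor is shed or internalized when cells are warmed or activated. These mice are untreated, and the cells stay on ice and are run that morning, so I can set that aside. What about large macrophages leaking in? They outnumber the small ones roughly tenfold, so a little spillover would count, but their bright F4/80 and mostly low MHCII give two ways of removing them.

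What else, then, enters the CD115-positive gate? Type 2 conventional dendritic cells can express CD115, and they are MHCII-positive, F4/80-low and generally Ly6C-negative, so they survive every exclusion. Because CD115 is applied first, any that carry it become macrophages. Would reversing the order help? No, because some small macrophages carry CD11c. Fluorescence-minus-one controls would only confirm that the staining is real.

How much could that matter? Each misplaced cell raises the numerator and lowers the denominator. Suppose there are truly 100 cells of each lineage, and 30 dendritic cells carry CD115. The tally becomes 130 to 70, turning a ratio of one into nearly two. Twelve mice would simply tighten the confidence interval around the wrong value, and the bias need not be equal between sexes.

I am fairly confident these counts alone cannot support a lineage ratio, although I cannot say how large the error will be. Before fixing the model parameters, I would run the same panel in Ms4a3 monocyte fate-mapping mice of both sexes, with a dendritic marker such as Zbtb46, and correct each gate for its measured composition. Until then, the numbers describe CD115-positive and CD115-negative phenotypes.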